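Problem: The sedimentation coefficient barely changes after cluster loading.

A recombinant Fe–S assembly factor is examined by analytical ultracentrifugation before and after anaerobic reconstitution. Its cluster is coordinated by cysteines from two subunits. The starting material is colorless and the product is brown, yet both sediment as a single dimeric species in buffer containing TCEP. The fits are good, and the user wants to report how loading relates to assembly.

Reporting a preformed apo dimer could overstate the apo size twofold and invert the order of events. A stray metal such as zinc can occupy the shared site without adding color. TCEP excludes disulfides, but even a perfect fit cannot reveal what joins the subunits.

Treat the starting material with 100 mM dipicolinic acid in 25 mM MOPS, pH 7.0, overnight at room temperature. Exchange it into degassed, reducing buffer and spin it beside untreated protein at equal concentration. Conversion to monomer points to a metal bridge.

Next, run a variant with alanines replacing the bridging cysteines, after confirming that it folds. Finding monomer regardless of chelation locates the link.

Finally, reconstitute the stripped, chelator-free protein anaerobically, desalt, and measure sedimentation, iron and labile sulfide without delay, because clusters can decay during a long run. Visible absorbance should travel with the restored dimer, while the variant remains monomeric.

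Assign an apo monomer when all three tests agree. Persistence through mutation and confirmed metal removal favors a true protein interface. Evidence for this artifact is limited, so check your own samples by elemental analysis before and after treatment.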